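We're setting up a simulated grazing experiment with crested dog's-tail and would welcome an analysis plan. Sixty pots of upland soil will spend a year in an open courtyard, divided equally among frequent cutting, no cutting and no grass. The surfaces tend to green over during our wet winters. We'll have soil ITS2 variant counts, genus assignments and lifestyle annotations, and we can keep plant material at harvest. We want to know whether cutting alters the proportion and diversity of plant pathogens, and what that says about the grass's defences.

Find out which fungi produce any effect before you explain it. A plant pathogen annotation doesn't name the host, and your green surfaces may include mosses with pathogens of their own.

With sweet vernal grass in one soil, the fall in pathogen share after clipping comes mostly from a single variant. Its genus is described as restricted to mosses, though the variant might live on the grass or be misidentified. Why it declines is unknown, and the pattern isn't established for your species, so build these checks into the work.

At harvest, note the other plants in every pot, including those without grass. Keep grass and moss tissues separately.

Once the reads arrive, tabulate the most abundant pathogen variants. Test each genus for a cutting response with a negative binomial model, correcting for the false discovery rate.

Fit your proportion and diversity models, then recalculate both measures without the dominant responding taxon and fit them again. Give this step the most attention, because one taxon's decline can both lower the total and raise diversity. Publish the estimates side by side. A much smaller effect points to that taxon, whereas a similar effect with a weaker P value has not gone away.

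Check the names of the leading taxa and search their host records beyond the annotation. Distinguish plausible dog's-tail pathogens, including generalists, from other plants' specialists, without rejecting anything for dominance alone. Don't infer a host from absence in grass-free pots, which can differ in shade, dampness and moss cover.

If cutting still affects plausible pathogens of your grass, proceed to testing defences. If the effect fades without one taxon, present it mainly as that taxon's response, which is still important if it is a known pathogen of dog's-tail. If its host is doubtful or reportedly another plant, DNA won't settle whether it causes disease, so examine the saved tissues for infection before saying whether pressure on the grass has changed.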